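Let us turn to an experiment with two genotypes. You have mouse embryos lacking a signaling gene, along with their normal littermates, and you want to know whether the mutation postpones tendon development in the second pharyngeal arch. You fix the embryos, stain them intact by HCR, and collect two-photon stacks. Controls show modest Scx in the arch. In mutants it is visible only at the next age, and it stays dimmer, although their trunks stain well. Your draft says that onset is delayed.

Now imagine that the mutant starts on schedule but makes less RNA. You could get exactly these pictures. In thick facial mesenchyme, fixed whole mounts can lose the first weak expression, so "less" reads as "later." Deeper imaging cannot recover transcripts that were never labeled. You may want to point to the trunk, or pour in more probe, but the trunk can shine while an expressing face remains dark.

What you must change is the specimen. Match the genotypes by morphological stage and freeze the heads in OCT without fixing them. Cut through the whole arch at 12–20 µm, fix on the slides, and carry out HCR on both genotypes together. Hold the imaging settings constant, and believe only signal that beats no-probe controls in adjoining sections and multiple embryos. Revisit every age you called negative, continuing backward until the sections are negative as well.

If both genotypes turn positive at the same stage, you have not resolved a delay. Evidence for this artifact comes from one gene in one region, so comparing your two preparations is how you learn its size here.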